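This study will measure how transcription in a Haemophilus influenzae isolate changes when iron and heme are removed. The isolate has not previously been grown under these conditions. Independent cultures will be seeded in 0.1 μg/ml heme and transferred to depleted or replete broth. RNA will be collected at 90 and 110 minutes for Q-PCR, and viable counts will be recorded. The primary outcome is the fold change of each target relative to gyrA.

Counts will continue half-hourly through 150 minutes. Any reproducible decline, however modest, will place the preceding RNA samples in doubt, including those taken at peak counts. Analyzing only the peak sample is no remedy, because heme-starved cells can yield erratic RNA before viability falls.

If counts decline, we will repeat the experiment with more seed heme, starting near 2 μg/ml. We will adopt the lowest concentration giving sustained viability, clear regulation, and reproducible total RNA and transcript yields across independent cultures at both times. Only cultures seeded that way will contribute fold changes.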